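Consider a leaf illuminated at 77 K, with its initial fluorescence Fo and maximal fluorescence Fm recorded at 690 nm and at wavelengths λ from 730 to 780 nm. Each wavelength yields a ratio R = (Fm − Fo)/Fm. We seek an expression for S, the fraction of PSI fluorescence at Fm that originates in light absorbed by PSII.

Far-red fluorescence has three sources: direct PSII emission D, spillover-fed PSI emission T, and intrinsic PSI emission C. At maximum, Fm = D + T + C.

Assume that C is constant during induction, that 690 nm reports only PSII, and that neither photosystem's ratio depends on wavelength. Both D and T follow PSII closure, so Fm − Fo = R690(D + T). Defining γ = D/Fm and S = T/(T + C) gives

R/R690 = γ + (1 − γ)S,

and hence

S = (R/R690 − γ)/(1 − γ).

The simple quotient R/R690 thus overstates S. With γ = 0.15, a true 0.27 reads as 0.38.

One wavelength cannot separate γ from S, but the spectrum can. In leaves, D declines gently and approximates a + bλ, whereas PSI's band falls steeply. Consequently γ = (a + bλ)/Fm(λ) passes through a minimum, near 750 nm, and so does

R(λ) = γR690 + (1 − γ)RI,

where RI = S·R690. Fit this expression over 730–780 nm for a, b and RI, then evaluate S where R is smallest. Linearity is only an approximation, so test a mildly curved tail, expecting γ to move by a few hundredths.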